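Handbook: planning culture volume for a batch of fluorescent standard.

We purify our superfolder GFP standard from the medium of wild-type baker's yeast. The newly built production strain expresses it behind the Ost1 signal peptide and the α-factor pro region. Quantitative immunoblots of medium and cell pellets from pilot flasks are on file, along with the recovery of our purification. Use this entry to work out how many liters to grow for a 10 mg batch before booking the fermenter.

Settle the leader first, because scaling from the existing pilot could commit you to much more culture than necessary.

1. Rebuild the construct as a direct Ost1 fusion. Retain signal peptidase cleavage and leave out the pro region, Kex2 site and spacer. This is the key step. The pro region's main service to this GFP is rescuing posttranslational import into the endoplasmic reticulum (ER), a problem that cotranslational Ost1 avoids. The hybrid clears the ER sooner, yet yields less because Vps10 routes more of it to the vacuole.

2. Repeat the pilot with old and new single-copy integrants, blotting both pellets and medium. Not every lab sees the same ranking, so check it at production expression levels, where an overloaded ER might benefit from the pro region.

3. Verify product size or intact mass, because only correctly cleaved protein should count toward the batch.

4. Inspect the cells to locate remaining losses. Cytosolic GFP indicates failed import, and GFP enclosed by FM 4-64 staining indicates vacuolar delivery. ER signal alone needs no correction, as it can accompany good secretion.

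5. If vacuoles contain product and host changes are permitted, delete Vps10 domain 1. This relieves diversion while mostly preserving hydrolase sorting, which you should confirm by checking retention of carboxypeptidase Y. With synthesis constant, an F-fold gain means roughly 1 − 1/F had been lost.

6. Calculate the volume from the best strain. Liters required equal 10 mg divided by the product of the titer in mg per liter and the fractional purification recovery. Confirm the titer under fermenter conditions, since flasks may behave differently.

7. Reopen the choice whenever the host or product changes. In Pichia pastoris, hardly any of this GFP reaches the vacuole and the hybrid performs well. Other standards, including other fluorescent proteins, can reverse the order, so assess yield and cleavage with Ost1 alone, the hybrid and the complete α-factor leader.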